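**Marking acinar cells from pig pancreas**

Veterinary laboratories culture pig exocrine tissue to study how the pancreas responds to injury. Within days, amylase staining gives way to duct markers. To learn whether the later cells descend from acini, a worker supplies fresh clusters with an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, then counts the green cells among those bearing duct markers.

Infection at 37°C risks sparse labelling, because the promoter driving Cre wanes during delivery. In human acinar cells, cold preserves differentiation while permitting adenoviral transduction. Incubate fresh clusters overnight at 4°C in serum-free medium, with each vector at a multiplicity of 100. Wash, restore serum, and culture at 37°C for about five days before counting. The benefit is unproven in pig cells, so divide one animal's tissue between cold and warm overnight exposures, confirm acinar specificity early, and adopt the cold step if it labels more cells.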